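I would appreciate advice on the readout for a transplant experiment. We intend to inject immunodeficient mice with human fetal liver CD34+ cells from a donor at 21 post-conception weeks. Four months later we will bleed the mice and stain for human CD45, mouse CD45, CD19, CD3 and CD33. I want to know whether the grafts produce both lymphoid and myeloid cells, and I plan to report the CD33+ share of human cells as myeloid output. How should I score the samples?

Score CD33 as a myeloid marker in the ordinary way. That reading is unsafe on second-trimester fetal liver CD34+ cells themselves, where CD33, like CD66c, is broadly expressed and does not by itself show commitment. Your measurement comes from mouse blood four months after injection, so the cells being scored are the graft's mature progeny.

Lyse the red cells, block mouse and human Fc receptors, and add a viability dye to your panel. Use blood from an untransplanted mouse to establish background in the human CD45 gate, and a fluorescence-minus-one control to place the CD33 boundary.

Among live singlets, calculate chimerism as human CD45+ events divided by the sum of human and mouse CD45+ events. Within the human gate, report CD33+ myeloid cells, CD19+ B cells and CD3+ T cells for each animal. Decide beforehand how many events you require to call a lineage present. Count a graft as producing both lineages when its CD33+ population and at least one lymphoid population meet that requirement.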